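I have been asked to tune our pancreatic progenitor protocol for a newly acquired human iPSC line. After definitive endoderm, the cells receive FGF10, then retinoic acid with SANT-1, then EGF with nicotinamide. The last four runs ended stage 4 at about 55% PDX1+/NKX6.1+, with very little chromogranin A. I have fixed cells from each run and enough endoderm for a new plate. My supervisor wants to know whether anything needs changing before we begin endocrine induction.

It is tempting to say no, but cultures with this percentage can induce well or barely at all. Sparse chromogranin A does not help, because productive cultures can have plenty of premature endocrine cells. Nothing in our recipe blocks BMP, so intestinal genes could be active in the very cells I am counting.

First, I will co-stain the stage 4 samples for PDX1, NKX6.1 and CDX2, using definitive endoderm as my negative control.

Next, I will plot CDX2 against NKX6.1 and calculate triple-positive cells divided by all PDX1+/NKX6.1+ cells. This is the number I most need. Total CDX2 includes NKX6.1-negative cells that good cultures also contain, and looking among PDX1-negative cells would miss the overlap entirely.

I want many progenitors, mostly free of CDX2. There is no established pass mark, so I will build one for this line against its eventual C-peptide+/NKX6.1+ yield.

If the overlap is large, I will try 50 ng/mL Noggin from the start of stage 2 to the end of stage 4. Any candidate must both reduce CDX2 and retain PDX1/NKX6.1, and I should not expect shorter courses to manage both. Noggin in stage 2 can cost some lines progenitors, so I will watch for that.

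Finally, I will put each surviving candidate and our current recipe through an identical endocrine induction. NEUROD1 and NKX2.2 at about three days will give an early indication, and C-peptide/NKX6.1 will decide. I cannot skip this. Using 100 nM LDN193189 in stage 2 alone can produce the same stage 4 profile as sustained Noggin with no endocrine benefit, and whether the drug or the timing explains that is unknown.

The support for Noggin is narrow, and CDX2 is a warning sign with no proven causal role. I will recommend a change only if our line makes more beta-like cells with it.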